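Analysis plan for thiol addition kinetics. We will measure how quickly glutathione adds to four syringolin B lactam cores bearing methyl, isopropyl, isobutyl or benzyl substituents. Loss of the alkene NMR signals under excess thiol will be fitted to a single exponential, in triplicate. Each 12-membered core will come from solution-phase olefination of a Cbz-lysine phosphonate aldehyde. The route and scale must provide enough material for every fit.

All precursors will carry 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, introduced by reductive amination before the phosphonoacetyl group. This gives closures of about 80–90%, whereas unmodified chains can lose up to four-fifths of the material and leave replicates short.

The aldehyde-side amide is no substitute. For the benzyl precursor, if not others, Dmb there prevents ring formation, which would remove that rate constant from the comparison.

Dmb will be cleaved before the kinetics. We will verify ε-alkylation before acylating and size each batch on an 80% closure.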